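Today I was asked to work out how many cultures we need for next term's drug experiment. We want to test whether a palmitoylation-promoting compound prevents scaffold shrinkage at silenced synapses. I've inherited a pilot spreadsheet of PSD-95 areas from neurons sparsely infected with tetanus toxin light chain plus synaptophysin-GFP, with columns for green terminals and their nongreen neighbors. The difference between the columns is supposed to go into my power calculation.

Everything hangs on whether the second column represents releasing terminals. It may not, because an enzyme can destroy VAMP2 at expression levels where I'd never see its reporter. Rethresholding won't help. With a silent fraction f among the neighbors, my difference shrinks by a factor of 1 − f. At equal variance, the calculated sample size grows by 1/(1 − f)², or fourfold if f is a half. I'd also be defining full rescue against a baseline that had itself shrunk.

So I'll request a new pilot in sister cultures, given toxin or reporter-only virus on the same day at similar sparseness. I'll take only synapses with green terminals on GFP-free cells in both groups. The coverslip-level difference and variance, blocked by preparation, will feed my calculation. The drug experiment should then cross both viruses with compound and vehicle, powered for the interaction.

I don't know our f, and the evidence elsewhere is only qualitative. I'll add coverslips stained for bassoon and intact VAMP2, and check that overall activity is comparable between groups.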